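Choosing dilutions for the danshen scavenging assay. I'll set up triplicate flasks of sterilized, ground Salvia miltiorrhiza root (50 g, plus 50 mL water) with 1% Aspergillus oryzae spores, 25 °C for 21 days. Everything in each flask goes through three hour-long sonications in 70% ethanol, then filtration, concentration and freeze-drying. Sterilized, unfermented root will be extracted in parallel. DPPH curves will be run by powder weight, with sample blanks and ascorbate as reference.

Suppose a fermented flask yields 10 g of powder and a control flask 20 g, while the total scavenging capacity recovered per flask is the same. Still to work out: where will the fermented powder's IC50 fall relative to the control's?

I'll start with what the fungus experiences. It germinates on moist, sterilized root and spends three weeks consuming sugars and other accessible nutrients, turning some into carbon dioxide and some into insoluble mycelium. Much of that food would otherwise dissolve in 70% ethanol and add weight to the powder while scavenging very little DPPH. A fall from 20 g to 10 g with unchanged total activity therefore makes sense.

I do wonder whether the mycelium contributes scavengers of its own, since it is extracted with the root. It could, and its enzymes could also release or destroy root phenolics. But the total recovered capacity is stipulated to be equal, so all those gains and losses are already counted. They affect which molecules deserve the credit, without changing the activity per gram.

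Next I follow a phenolic molecule through sterilization, sonication and drying, where it might hydrolyse or oxidize. Those losses also come before the recovered total. What remains is whether it redissolves and reacts in the assay. A changed mixture could have a somewhat different curve shape, but with fully dissolved samples, a fixed reading time and sample blanks, I see no reason for that to erase a twofold difference.

The same capacity in half the mass means twice the activity per milligram, so I expect the fermented powder's IC50 to be about half the control's. If the control came out at 100 µg/mL, for example, the fermented powder would be near 50 µg/mL. I would use a shared twofold dilution series, running from about eight times the expected control IC50 down to one sixteenth of it, to bracket both. I would also report yield and capacity per flask beside the IC50, because the lower value reflects loss of inactive mass, with no net gain in scavenging capacity from the 50 g of root.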